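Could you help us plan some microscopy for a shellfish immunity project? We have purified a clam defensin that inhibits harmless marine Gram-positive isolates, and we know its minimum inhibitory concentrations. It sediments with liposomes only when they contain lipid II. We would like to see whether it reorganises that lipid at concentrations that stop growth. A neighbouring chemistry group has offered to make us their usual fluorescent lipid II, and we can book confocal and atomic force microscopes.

Ask the chemists to put NBD at the omega end of the undecaprenyl chain. Their usual product probably carries it on the pentapeptide's lysine, where it can leave vesicles looking uniform even though a stem-binding peptide clusters the natural lipid. Your sedimentation result does not tell us whether the stem is involved, so keep the peptide, sugars and pyrophosphate unmodified.

1. **Build the precursor.** Have them phosphorylate omega-azido undecaprenol and incubate it with UDP-MurNAc-pentapeptide, UDP-GlcNAc, MraY and MurG.
2. **Attach the dye.** The reaction contains 0.1 mM azido-lipid II, 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. Leave it in the dark overnight at room temperature, isolate the product on DEAE cellulose and measure its concentration by phosphate assay.
3. **Image the vesicles.** Grow them by electroformation in 300 mM sucrose, from DOPC with about 0.4 mol% probe. Transfer them onto BSA-coated slides holding defensin in 300 mM glucose. Using 488 nm excitation, score patches against a defensin-free sample.
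4. **Verify without dye.** Scan defensin-treated supported bilayers containing 1 mol% native lipid II by atomic force microscopy, along with bilayers lacking it. Fluorescent patches alone cannot show that the defensin itself assembles.
5. **Question any negative.** Try the lysine probe too, and check binding to both probes against the natural lipid. Binding can survive when assembly does not. The advice on placement has little comparative evidence behind it, and your defensin might contact the tail.
6. **Approach bacterial conditions.** Repeat in 1:1 DOPC/DOPG, both with 1 mM calcium and without it, since pure DOPC can favour structures that do not form on cells. Titrate through the inhibitory range to find where assembly starts.

An onset near the minimum inhibitory concentration would support biological relevance, although it would not prove how the defensin kills.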